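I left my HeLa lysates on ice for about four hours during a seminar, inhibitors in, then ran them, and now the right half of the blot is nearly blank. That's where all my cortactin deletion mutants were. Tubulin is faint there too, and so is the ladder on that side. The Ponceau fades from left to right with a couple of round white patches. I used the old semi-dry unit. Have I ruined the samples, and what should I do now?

Your samples are almost certainly fine, because this is a failed transfer. The ladder never sat in your lysate, yet it faded on the same side, and four hours on ice with inhibitors is usually harmless. The gradient suggests uneven contact or a dry stack in the semi-dry unit, and the round white patches are trapped bubbles.

1. If you still have the gel, stain it with Coomassie. Plenty of protein left on the right confirms poor transfer. A photo showing an even ladder before transfer would also point that way.
2. Rerun the remaining lysate with a ladder at each end and wild type among the mutants. Lysate that has since been frozen or heated in sample buffer should be fine.
3. Use a wet tank if you can borrow one. Try 100 V for 60 to 90 minutes in cold Tris-glycine buffer with 20% methanol and an ice pack. Full-length cortactin runs at about 80 to 85 kDa, but if any deletions are below about 25 kDa, use a 0.2 µm membrane and the shorter time.
4. If you must use the semi-dry, clean the plates and check for warping or a lid that sits crooked. Equilibrate the gel for 10 minutes, soak the papers thoroughly, wet PVDF in methanol first, and roll out each layer. Start at 15 V for 30 to 45 minutes. If sample is scarce, test first with ladder across a spare gel, and stop using the unit if the same side fades.
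5. Check the Ponceau before blocking, and continue only if it is even.

Don't compare the mutants on this blot, even after normalizing to tubulin, because the transfer loss won't be the same for every protein. If a mutant is still missing after an even transfer, check that its deletion hasn't removed your antibody's epitope, and probe for the tag if it has one.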